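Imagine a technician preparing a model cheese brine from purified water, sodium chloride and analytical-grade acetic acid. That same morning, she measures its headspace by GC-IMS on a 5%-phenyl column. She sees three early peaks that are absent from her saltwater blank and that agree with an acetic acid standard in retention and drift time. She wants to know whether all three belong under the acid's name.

One compound can give several peaks because its molecules form different ions and clusters, which drift at different speeds. In yeast-containing dairy ferments, ethyl acetate and diacetyl can counterfeit the acid's pattern on this column type. That isn't seen in every laboratory, so check all three standards when you analyse such products.

But look at her ingredients. She has fresh water, salt and pure acid, with nothing fermented to supply either impostor, and her blank is clean. The straightforward reading is right, and she assigns all three peaks to acetic acid.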